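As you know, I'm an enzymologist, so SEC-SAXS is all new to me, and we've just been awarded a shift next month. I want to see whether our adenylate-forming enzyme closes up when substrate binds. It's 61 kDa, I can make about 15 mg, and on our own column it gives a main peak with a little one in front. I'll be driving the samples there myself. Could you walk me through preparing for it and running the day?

SEC-SAXS suits this well, since the column separates that leading peak, probably aggregate or dimer, from your monomer. Plan matched runs with and without ligand. Closure may change the radius of gyration (Rg) by only 1 Å or so, so check first by calculating curves from open and closed models with FoXS.

- Ask your beamline contact now about columns, run times and safety paperwork. A Superdex 200 Increase 10/300 typically takes 100 µL at 5 to 10 mg/mL and 40 minutes.
- Purify that week, keep the main peak, and test that it survives concentrating.
- Make 2 L of filtered buffer, such as 20 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2, 1 mM TCEP and 2% glycerol.
- Put ligands in both sample and running buffer, ideally at ten times Kd. Try substrate alone, then with 1 mM ATP. A tight adenylate analogue avoids turnover, and a 3 mL column saves ligand.
- Drive with samples on ice, plus frozen spares.

On the day, equilibrate with two column volumes per buffer and spin samples for ten minutes before injecting. Run BSA, apo, the complexes, then apo again to measure reproducibility.

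Process as you go, looking for steady Rg across the peak and a straight Guinier plot. Closure should reduce Rg and shift the distance distribution shorter. If the peaks overlap, inject less.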